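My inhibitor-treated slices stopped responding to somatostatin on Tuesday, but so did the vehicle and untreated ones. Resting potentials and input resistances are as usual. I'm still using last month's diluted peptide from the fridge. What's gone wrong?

Your somatostatin has most likely gone off. A month in dilute solution in the fridge is long enough to lose much of the peptide through degradation and sticking to the tube. Failure in untreated slices means the inhibitor and vehicle aren't responsible, and normal resting potentials and input resistances argue against unhealthy cells.

Dissolve a new vial at 0.5 to 1 mM in sterile water, or as the datasheet directs, and freeze single-use aliquots in low-binding tubes at -20°C or preferably -80°C. Dilute into ACSF just before application and discard the leftovers that day. Then apply the old solution followed by the fresh one to the same untreated cell, at your usual concentration (1 μM is normally plenty). Keep that order, because somatostatin responses desensitise. If only the fresh solution works, you have your answer.

If both fail, try another agonist that uses the same pathway, such as 10 to 20 μM baclofen if you measure a GIRK current or hyperpolarisation. A good baclofen response points to something specific to somatostatin, so check the dilution and the cells you are targeting, then try another lot. If baclofen fails too, run dye through the drug line to confirm delivery, and make new internal solution with 0.3 to 0.4 mM fresh GTP, kept on ice. Degraded GTP can weaken G protein responses while the cells otherwise look normal.

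Set aside Tuesday's recordings as a test of the inhibitor, and plot the past month's control responses by date. The peptide may have been fading for a while, which could look like a block if your inhibitor recordings came later than their controls. Keep the comparisons with a good same-day vehicle response and repeat the rest.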